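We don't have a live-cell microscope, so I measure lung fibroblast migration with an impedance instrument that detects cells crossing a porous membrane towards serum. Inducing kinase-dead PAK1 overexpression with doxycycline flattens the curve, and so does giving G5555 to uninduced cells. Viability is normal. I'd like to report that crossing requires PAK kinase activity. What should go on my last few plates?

Spend them on PI3K co-inhibition. Your mutant and drug both supply inactive PAK, which may act as an accumulating scaffold that sends fibroblast PI3K signalling into excess. They could agree for that reason on any instrument.

Beforehand, blot for phosphorylated and total AKT, and stain fixed coverslips for cortactin rings and cell area. This check matters because labs see different things, including falling phospho-AKT in some cancer lines. Spreading also affects impedance, so back up the curves with cell counts.

Plate control, G5555-treated and induced cells, each with or without an hour's pretreatment with 10 µM LY294002. Give every group wells with a serum gradient and wells without, and take the difference. Make sure that LY294002 quiets any extra signalling and leaves PAK inhibited.

Look at LY294002 alone first, because if it stops crossing, the test cannot answer your question. Otherwise, co-treated cells catching up with that group would argue against your claim, while a continuing lag would favour it. The evidence for rescue concerns persistence in one fibroblast system, so membrane crossing may behave differently.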